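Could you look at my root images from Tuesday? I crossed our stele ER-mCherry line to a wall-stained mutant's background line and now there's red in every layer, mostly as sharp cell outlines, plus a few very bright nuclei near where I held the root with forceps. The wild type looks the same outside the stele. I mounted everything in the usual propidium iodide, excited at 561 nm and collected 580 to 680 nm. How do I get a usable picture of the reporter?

I can't see the images here, but what you describe is almost certainly propidium iodide. It outlines living cells and enters damaged ones to stain their nuclei, hence the bright spots by the forceps. It is also excited at 561 nm and emits across your window, so it swamps mCherry. The matching wild type suggests your cross is fine.

Mount fresh, unstained seedlings in water, lifting them by the cotyledons. Excite at 561 nm, collect about 590 to 640 nm, and use transmitted light for anatomy. Look for an ER network and rings around nuclei in the stele, with the reporter parent and a nontransgenic root as controls. If it's dim, remember that F1s carry half the dose and a quarter of F2s will lack a single-locus reporter.

For outlines, fix in 4% paraformaldehyde for 30 to 60 minutes, wash, clear in ClearSee for a few days, and stain with 0.1% calcofluor white in ClearSee for 30 minutes. Wash again, then scan sequentially, exciting calcofluor at 405 nm and collecting 425 to 475 nm. Clearing also improves your view of the stele. For live outlines, cross in a green or yellow plasma membrane marker, and avoid FM4-64, which overlaps too.

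Narrowing the window won't cleanly separate the two reds, and Tuesday's single-channel images can't be unmixed, so I'd simply reshoot.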